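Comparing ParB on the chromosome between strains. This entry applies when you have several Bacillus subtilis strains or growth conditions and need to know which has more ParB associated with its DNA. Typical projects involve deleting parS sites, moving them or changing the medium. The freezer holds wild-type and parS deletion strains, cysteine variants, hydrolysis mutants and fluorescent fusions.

Most people first reach for BMOE cross-linking of T22C, since it works with purified protein. In cells, expect almost no dimer even with all parS sites, because much of the localized ParB apparently has an open gate.

1. Keep hydrolysis-proficient ParB. E78Q and E111Q restore the band, but they close largely without parS and alter the protein's distribution.
2. Make ChIP-qPCR with anti-ParB serum your primary assay. It measures association directly, and serum avoids tags that can reduce enrichment.
3. Calculate recovery relative to input at every parS site, its flanks and a distant locus. Include a strain lacking parS to define the baseline.
4. For totals, integrate background-subtracted ChIP-seq signal over whole enriched regions, ideally with a spike-in. Peak height confuses amount with spreading. Report relative occupancy.
5. Image the fraction of fluorescent ParB in foci, which provides an independent check.
6. Reserve BMOE for questions about conformation. Include E279C to show that the chemistry worked, and test all versus no strong sites first, since intermediates are uninformative unless those extremes separate.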